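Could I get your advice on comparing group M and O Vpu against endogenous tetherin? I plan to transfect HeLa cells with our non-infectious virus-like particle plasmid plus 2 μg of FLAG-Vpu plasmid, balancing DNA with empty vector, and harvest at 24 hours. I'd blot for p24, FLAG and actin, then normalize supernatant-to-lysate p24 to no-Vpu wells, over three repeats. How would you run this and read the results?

My first thought is that HeLa cells suit this, since their endogenous tetherin should restrict particle release. I'd just confirm that the particle plasmid encodes neither Vpu nor Nef, so the baseline is unopposed restriction.

Could group O Vpu look inactive simply because less is made? Equal DNA doesn't guarantee equal protein, but your FLAG blot measures that directly. A shortfall would probably need to be severalfold to hide strong activity, and 2 μg is a generous dose in a typical six-well format. I'd only titrate the group M plasmid down to match if the O band were much weaker. Group O Vpus are also generally poor antagonists of human tetherin, with those viruses relying largely on Nef, so weak activity wouldn't itself suggest a fault.

I'd run it as planned, pelleting particles from clarified supernatant through sucrose, keeping bands in the linear range and treating lysate Gag consistently. With no-Vpu wells set to one, I'd expect group M to raise release roughly severalfold and group O to stay near baseline. Given comparable FLAG and cellular Gag, I'd read that as this O allele being a weak tetherin antagonist. A tetherin knockdown would optionally confirm that the difference depends on tetherin.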